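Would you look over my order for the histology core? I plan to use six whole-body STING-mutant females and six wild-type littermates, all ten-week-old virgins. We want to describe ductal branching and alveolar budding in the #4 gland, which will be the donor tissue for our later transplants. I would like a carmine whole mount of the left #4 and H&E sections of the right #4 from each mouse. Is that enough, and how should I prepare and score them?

Yes, that is enough. Sampling #4 alone becomes misleading when STING-mutant dams are nursing foster litters and you want to explain slow pup growth. By mid-lactation, those animals have involuted #3 glands despite normal involution markers in #4. Your mice will never have lactated, and you are describing the very gland you intend to use as donor tissue. Nothing in #3 would change that description.

Here is how I would proceed.

1. Check estrous stage by vaginal cytology and collect all mice at the same stage, since side branching and budding vary over the cycle. Assign codes so that the scorer cannot see genotype.
2. Remove each left #4 gland intact, including its lymph node, and spread it on a glass slide. Fix it in Carnoy's solution for 2 to 4 hours.
3. Rehydrate it through graded ethanol to water and stain it overnight in carmine alum. Dehydrate it, clear it in xylene and mount it.
4. Lay each right #4 gland flat in a cassette and fix it overnight in chilled 4% paraformaldehyde. Rinse it, transfer it to 70% ethanol, and ask the core for 5 µm paraffin sections stained with H&E.
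5. Photograph the whole mounts at one magnification. Measure the fraction of the fat pad occupied by ducts, then count branch points and alveolar buds per millimeter of duct in matched regions, using the lymph node as a landmark.
6. Use the sections to examine the lumens and epithelial layers and to confirm the appearance of the buds.
7. Average the fields within each mouse and compare the six mutant values with the six control values, reporting each difference with its confidence interval.

Describe the findings as the structure of the virgin #4 gland, and submit the order as written.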